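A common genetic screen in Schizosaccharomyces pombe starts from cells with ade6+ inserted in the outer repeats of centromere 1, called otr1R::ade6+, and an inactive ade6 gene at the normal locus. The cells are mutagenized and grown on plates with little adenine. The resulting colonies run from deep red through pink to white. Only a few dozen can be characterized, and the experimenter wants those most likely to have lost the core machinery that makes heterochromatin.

Most people would first pick the whitest colonies, reasoning that less pigment means less heterochromatin. Tracing where the color comes from shows why this can fail.

Cells short of Ade6 accumulate an intermediate that becomes red pigment. Color therefore reflects both how much intermediate is made and how much Ade6 is available to consume it. Removing heterochromatin raises reporter expression, but nothing guarantees that it rises enough to clear all the pigment.

The endpoint must therefore be observed, and clr4∆ supplies it because it has no H3K9 methylation. Its color depends on the endogenous allele. It is faint pink to nearly white with ade6-m210, but distinctly pink with ade6-DN/N.

No mutant can have less H3K9 methylation than none, so a colony paler than clr4∆ needs another explanation. Chaperone and RNA polymerase II transcription mutants can be whiter, for unknown reasons. Silencing of ade5 can also cut off pigment production while the reporter stays silent. The procedure follows from this reasoning.

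1. Identify the endogenous ade6 allele.
2. Grow the parent and a clr4∆ strain with that allele under the screening conditions, such as four days at 30 °C.
3. Choose colonies that match clr4∆. With ade6-DN/N, take pinks and leave reds and near-whites. With ade6-m210, take faint pink to nearly white colonies and expect more overlap between classes.
4. Restreak beside both controls. Demote slow or temperature-sensitive growers on rich medium. Do not reward vigor without adenine, which favors chaperone mutants.
5. Measure tlh or cenH RNA, which rises strongly with general heterochromatin loss but stays largely silent in RNAi mutants.
6. Confirm by H3K9me2 ChIP relative to act1. General mutants lose the mark at dg and tlh, whereas RNAi mutants keep about a third to a half at dg and retain it at tlh.

The color evidence is qualitative and results differ among labs, so verify the pattern with your controls before picking.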